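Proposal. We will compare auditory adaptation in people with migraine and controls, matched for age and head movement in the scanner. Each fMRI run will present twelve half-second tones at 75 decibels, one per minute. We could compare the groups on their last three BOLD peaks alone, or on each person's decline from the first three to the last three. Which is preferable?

Review. Unequal movement is the customary objection, but your matching addresses it. More interesting is that a late response can contain leftovers from earlier ones, letting groups differ in score merely because their leftovers differ. In rapid fMRI blocks, each stimulus's undershoot depresses the responses that follow, so a group with weak undershoots appears to adapt less.

That requires the next stimulus to arrive before the undershoot ends. Your tones are a minute apart, and the response to so brief a sound, undershoot included, is essentially over in half that time. Nothing remains to accumulate. Use the second analysis, the ordinary early-to-late decline, because late peaks alone would confuse adaptation with how strongly someone responded to begin with.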